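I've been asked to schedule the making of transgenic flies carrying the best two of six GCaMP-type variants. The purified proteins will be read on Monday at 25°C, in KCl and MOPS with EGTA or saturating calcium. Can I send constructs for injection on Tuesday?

That would rest a costly choice on one undemanding condition. Differences that emerge under a challenge go unseen without it. Cholesterol-fed zebrafish larvae, for instance, show consistently dark, fatty livers only after two days' fasting, possibly because fasting relocates fat.

Monday's buffer never confronts the sensors with cellular magnesium, so I might reject the one that tolerates it best. For these variants in flies, that is a suspicion to test.

Millimolar Mg²⁺ can multiply a GCaMP's calcium-free signal severalfold without moving its ceiling, and a single mutation can change the multiplier greatly. I'll reserve Tuesday for reading both endpoints at 0.5, 1 and 2 mM free Mg²⁺, calculated with chelation included. Constructs can go on Wednesday, chosen by fold change at 1 mM free Mg²⁺, provided that the order holds across the range.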